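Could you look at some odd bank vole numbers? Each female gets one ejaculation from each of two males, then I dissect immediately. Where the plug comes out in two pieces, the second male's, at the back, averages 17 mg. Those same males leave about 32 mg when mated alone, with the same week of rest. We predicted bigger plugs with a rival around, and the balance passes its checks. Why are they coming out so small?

My best bet is that you're weighing only part of the second male's plug. Fresh secretion can set around the earlier plug, so even after a clean split, the cervical piece can hold both males' material.

Add the two weights for each female, then consider these in order:

1. Both males contributed, but the break isn't their boundary. Totals well above 32 mg would fit. Compare these with your one-piece plugs, though those can be mixed too.
2. One plug has broken in two, since males often dislodge the previous plug during their intromissions. Expect totals near 32 mg and matching broken faces. Search a bare cage floor for the first male's plug, and if it's all there, credit both pieces to the second male.
3. The second male really leaves less, perhaps because the first plug obstructs him. Removing the first beforehand should restore his plug, but also prevents mixing, so won't distinguish the two.

Weighing can't recover either male's share of a mixed plug. For suspected cases, keep the total, enter both individual masses as missing and report how many you excluded. Settling ownership takes isotope labelling of one male's proteins and mass spectrometry of both ends of each piece, since genotyping only identifies the sperm.

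Test your prediction with single matings after a week's rest, with and without a rival behind mesh, so that every plug has a known owner. Seminal vesicle mass can stand in for a male's usual plug size if it predicts your single-mating weights.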